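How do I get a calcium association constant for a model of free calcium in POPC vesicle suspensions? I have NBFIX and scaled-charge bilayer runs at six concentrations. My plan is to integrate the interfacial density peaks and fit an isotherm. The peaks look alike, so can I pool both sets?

Fit them separately, using contacts. Your integrals include hydrated calcium lying among the headgroups, which can hide how strongly NBFIX reduces direct binding and distort your constant.

Average the number of unique ions within 0.325 nm of any phosphate or carbonyl oxygen, then divide by total lipids. Fit that against bulk concentration, calculated as 55.5 M × calcium/water far from the bilayer. Check against an experimental isotherm, since NBFIX substantially underbinds on POPC. Should your vesicles include phosphatidylserine, count carboxylate contacts too, and don't assume NBFIX gives the smaller constant.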